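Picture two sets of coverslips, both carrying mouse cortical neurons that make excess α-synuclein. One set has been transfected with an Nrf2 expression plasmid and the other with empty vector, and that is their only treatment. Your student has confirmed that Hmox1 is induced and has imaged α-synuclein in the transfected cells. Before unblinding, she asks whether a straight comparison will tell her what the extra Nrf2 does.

Images like these record the net effect of Nrf2 and whatever you used to switch it on. That matters when you de-repress neurons and add tBHQ, because the compound's own oxidative stress may hide the benefit. There you would look for an activator that gives equal activation without inducing Jun.

But where did her Nrf2 come from? It came from a plasmid. No electrophile touched these cells, and both sets went through transfection. So tell her yes. She should unblind, compare the groups across independent cultures, and read the outcome as the effect of Nrf2 overexpression.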